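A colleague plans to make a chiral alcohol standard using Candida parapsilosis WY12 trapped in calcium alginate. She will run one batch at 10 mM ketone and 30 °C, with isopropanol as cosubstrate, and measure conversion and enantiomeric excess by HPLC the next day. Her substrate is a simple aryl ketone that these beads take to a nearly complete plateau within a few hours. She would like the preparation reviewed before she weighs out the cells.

The choice worth reviewing is the gelling salt, because it matters for some substrates of this strain. On sluggish piperazine ketones, fresh beads set in zinc chloride give roughly 10–30 percentage points more conversion in a day than beads set in calcium chloride. If she were planning a single batch of one of those, I would ask her to change the bath.

Her ketone, however, levels off within a few hours. With such an easy substrate, both kinds of bead arrive at almost the same plateau long before a next-day sample is taken. Calcium costs her essentially no product, whereas zinc would leave her with a curing bath and three washes to collect as metal waste. She has no need to prepare both kinds for comparison.

She can work as follows.

1. Stir 0.8 g of sodium alginate in 40 mL of water at 50 °C for one hour, and let the solution cool.
2. Add 4.0 g of lyophilized cells suspended in 20 mL of water, and stir for a further hour.
3. Drip the slurry into chilled 2% w/v calcium chloride, adjusting the drops to give beads 1.5–2.0 mm across.
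4. Leave the beads to cure for 12 hours, then wash them three times with 100 mL of 50 mM Tris, pH 7.5.
5. Use 300 mg of wet beads per mL of 25 mM Tris, pH 7.0, containing 10 mM ketone and 4% v/v isopropanol.
6. Shake at 30 °C for 24 hours, then remove the beads and extract the mixture.
7. Determine conversion from the calibrated ketone and alcohol peaks, and measure enantiomeric excess on a chiral column.

Her plan is sound, and she should go ahead with calcium alginate.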